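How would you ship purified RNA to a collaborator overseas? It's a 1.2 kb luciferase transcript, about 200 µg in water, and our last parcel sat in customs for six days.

I'd ship it as an ethanol precipitate, which will tolerate a week at ambient temperature if the prep is RNase-free, so a customs delay matters little.

1. Check the RNA on a gel, keep about half at −80 °C, and split the rest between two screw-cap tubes.
2. Add 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 to 3 volumes of ethanol. Leave the precipitate in the liquid.
3. Seal the tubes and pack them with absorbent in a leakproof secondary container. Ethanol is regulated as flammable, so have your shipping office confirm excepted-quantity packing.
4. Send it by express courier on a Monday, declared as noninfectious, in vitro transcribed RNA for research. Have the recipient check import requirements and approve the invoice beforehand, since paperwork causes many holds.
5. Ask them to chill it, spin at 12,000 g or more for 30 minutes at 4 °C, wash with 70% ethanol, air-dry briefly and dissolve in RNase-free water. Include your gel image and the amount per tube for comparison.

If the courier won't take ethanol, dry the RNA in a stabilization tube such as RNAstable or GenTegra and send it with desiccant. Dry ice is best when it must arrive ready to use, but only with a courier that replenishes it during customs holds.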